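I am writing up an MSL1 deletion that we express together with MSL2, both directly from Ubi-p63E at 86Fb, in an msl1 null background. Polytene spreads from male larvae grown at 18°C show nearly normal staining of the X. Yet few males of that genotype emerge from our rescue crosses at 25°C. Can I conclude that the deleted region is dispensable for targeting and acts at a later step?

Your spreads and your rescue crosses come from different temperatures. Co-expressed MSL1 and MSL2 from this promoter and site can be more abundant at 18°C, the reverse of the GAL4/UAS trend, so extra protein may be concealing a binding defect. Repeat the spreads at 25°C beside a full-length control with matching copy number. Because the size of the increase is unknown, also blot male salivary glands from both temperatures for both proteins, using a loading control and twofold dilutions. Claim normal targeting only if the X staining holds at 25°C.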